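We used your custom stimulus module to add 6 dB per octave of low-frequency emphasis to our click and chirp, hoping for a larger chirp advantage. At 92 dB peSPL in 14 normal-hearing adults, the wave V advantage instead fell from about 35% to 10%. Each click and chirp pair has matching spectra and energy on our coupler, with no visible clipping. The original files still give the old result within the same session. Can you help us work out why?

My best bet is upward spread of excitation. At this level, low frequencies also drive the basal cochlea. The click delivers that drive together with the high frequencies, but the chirp delivers it several milliseconds early, so basal fibres fire out of step and their response shrinks. Boosting the lows enlarges this loss without raising the percentage gain at the apex, so the net advantage falls. Matching coupler spectra would not reveal it.

The tilt may also have removed useful high frequencies. Six dB per octave is 24 dB between 500 Hz and 8 kHz, so restoring the same overall level turns the top end down considerably. That leaves a narrower effective band with less delay for the chirp to correct. Compare the old and new spectra in absolute SPL, and look at the raw wave V amplitudes, since a larger click response would also reduce the ratio.

Less likely is a timing error in processing, which matching magnitude spectra cannot exclude. I can't verify the module's output from here, so compare the chirp-minus-click group delay in your old and new coupler recordings. It should be unchanged. If it isn't, apply one identical filter to both original files, with enough zero padding to preserve the onset.

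Then run both pairs at 92, 72 and about 62 dB peSPL in four or five listeners, interleaved, with around 4000 sweeps each. If the emphasised chirp catches up as level falls, spread of excitation is the likely cause. Also try the emphasised pair with its high frequencies matched to the original at the lowest level. Recovery there would implicate the lost high frequencies. Use a high-pass recording filter of about 30 Hz, because low-frequency responses are broad and easily attenuated.

The mechanism isn't settled, but you can check the basal loss directly. Record both pairs at 92 dB peSPL in quiet and in spectrally matched noise high-passed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses to get derived bands. Expect smaller basal responses to chirps than to clicks, especially with emphasis.

For a larger advantage, I would return to the original spectrum at about 40 to 50 dB nHL. If you need 92 dB peSPL, drop the emphasis and try a shorter, level-specific chirp.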